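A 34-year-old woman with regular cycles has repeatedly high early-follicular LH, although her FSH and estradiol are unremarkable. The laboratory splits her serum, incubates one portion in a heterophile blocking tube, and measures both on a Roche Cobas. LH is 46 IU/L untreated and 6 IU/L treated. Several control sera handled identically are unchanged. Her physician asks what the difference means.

Question 1. When can blocking itself mislead an LH investigation?

Answer. On Beckman Access/DxI, the tubes can falsely multiply LH in a minority of sera, possibly because their mouse antibodies interact with the assay's anti-mouse particles.

Question 2. Does that concern apply here?

Answer. It does not. These measurements came from Roche, whose assay lacks those particles and is normally barely affected by treatment.

Question 3. How should the laboratory interpret the pair?

Answer. It should use the ordinary reading. The treated/untreated ratio is 6/46, or 0.13. This fall far exceeds imprecision and supports heterophile interference, so the original result should be marked unreliable.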